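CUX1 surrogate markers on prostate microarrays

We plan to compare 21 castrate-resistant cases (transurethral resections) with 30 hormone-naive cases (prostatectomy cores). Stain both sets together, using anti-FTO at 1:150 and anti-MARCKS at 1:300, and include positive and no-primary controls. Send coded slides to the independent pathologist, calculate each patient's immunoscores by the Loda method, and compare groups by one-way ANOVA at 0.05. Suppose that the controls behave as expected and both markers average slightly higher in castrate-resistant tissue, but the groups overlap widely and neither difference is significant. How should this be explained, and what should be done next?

The straightforward reading is that neither FTO nor MARCKS staining differs detectably between castrate-resistant and hormone-naive cancers. The controls show that the staining worked, and a shared run with coded scoring makes batch effects and observer bias unlikely. Slightly higher means with wide overlap are what ordinary variation between patients can produce. Even two unrelated markers with no true difference would both be higher in the resistant group a quarter of the time.

Could the specimen types be hiding a real increase? Transurethral chips can suffer cautery damage, while large prostatectomy specimens fix more slowly, and specimen type coincides completely with clinical group. To conceal a large increase, though, handling would have to reduce both antigens in the resistant tissue by nearly enough to cancel it. Cautery damage is mostly confined to recognisable edges that a pathologist avoids, and slow fixation would tend to weaken the hormone-naive staining, exaggerating an increase. Handling could shift the means a little, but it is an unlikely explanation for such broad overlap.

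The sample size sets how much the result excludes. With 21 and 30 patients, the comparison has roughly 80% power for a difference of 0.8 standard deviations, so a modest change could be missed. Report each mean difference with its 95% confidence interval and plot the individual scores. Avoid describing the result as a trend or adding cases until it becomes significant.

If CUX1 itself remains the question, measure it directly, since both surrogates have other regulators. Paired samples taken before and after resistance develops would be the most informative material, because they reduce variation between patients.

The negative reading stands: these markers do not distinguish the two groups in this cohort, and they provide no evidence of increased CUX1 activity in castrate-resistant disease.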